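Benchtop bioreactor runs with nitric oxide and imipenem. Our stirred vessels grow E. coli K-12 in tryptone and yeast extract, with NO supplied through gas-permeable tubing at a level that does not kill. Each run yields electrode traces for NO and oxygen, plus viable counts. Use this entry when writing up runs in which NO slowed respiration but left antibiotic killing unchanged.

1. Repeat growth and treatment in minimal glucose medium at the same dissolved NO level. This matters most, because rich feed apparently preserves the proton motive force that supports killing.
2. Challenge samples from both media with imipenem plus nonlethal CCCP, to confirm that uncoupling protects.
3. Compare DiSC3(5) fluorescence with untreated and depolarized references after 15 minutes, because oxygen traces cannot show membrane potential.
4. Report each medium separately, including growth, because the mechanism remains provisional. Stronger depolarization and protection in glucose indicate tolerance that the rich feed concealed.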